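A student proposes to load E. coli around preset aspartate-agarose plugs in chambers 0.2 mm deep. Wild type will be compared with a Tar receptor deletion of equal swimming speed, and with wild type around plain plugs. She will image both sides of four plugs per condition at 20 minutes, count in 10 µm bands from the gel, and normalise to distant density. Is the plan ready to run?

Model answer: The controls are taken to represent unbiased occupancy next to a surface, although they are added after that surface is formed. Filling may leave a quiet film there, which slow-moving particles fail to populate in time. Non-swimming bacteria can leave an empty strip around a plug, probably in this way, and dividing by their counts overstates attraction.

For that error to arise, the reference must cross the film slowly compared with the assay. Both of these references swim. With an effective diffusion coefficient of a few hundred µm²/s, they would cover 50 µm in seconds, and they have 20 minutes. They have the same access to the edge as the test cells.

The plan is ready. She should run it as written and calculate enrichment against her two controls.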